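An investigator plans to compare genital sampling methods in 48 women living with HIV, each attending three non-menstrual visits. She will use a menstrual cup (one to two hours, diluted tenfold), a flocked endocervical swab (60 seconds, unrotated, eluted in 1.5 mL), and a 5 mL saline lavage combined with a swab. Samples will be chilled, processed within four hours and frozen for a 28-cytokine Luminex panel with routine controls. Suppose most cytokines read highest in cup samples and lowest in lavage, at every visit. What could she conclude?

The cup collects nearly neat secretion, which is then diluted by a known factor. The swab takes up a small volume into 1.5 mL, and lavage disperses secretions through 5 mL of saline, so low lavage readings are to be expected.

Could traces of blood create this ranking? The visits avoid menstruation, and an unrotated swab causes little trauma. Even 1% blood would dilute a secretion by only about 1%, and it would add little because most of these cytokines are no more concentrated in blood than in genital fluid. Occasional spotting might affect a few analytes in a few samples, but it could not produce the same order across most of the panel at all three visits.

She can conclude that, as collected and processed here, the cup consistently yields the highest cytokine concentrations, the swab is intermediate and lavage yields the lowest, probably in large part through dilution. The cup is therefore the best of the three for keeping scarce cytokines within the measurable range.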